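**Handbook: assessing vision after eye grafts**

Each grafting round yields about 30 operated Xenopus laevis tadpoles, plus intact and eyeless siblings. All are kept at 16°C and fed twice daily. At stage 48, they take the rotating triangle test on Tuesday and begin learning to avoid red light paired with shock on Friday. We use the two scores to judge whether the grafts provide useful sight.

1. On Monday, finish feeding 24 hours before the test and move all three groups into clean medium. Well-fed tadpoles tend to rest, which makes sighted animals look blind. The transfer removes suspended food that they would otherwise keep eating.
2. Label the tanks so that Monday evening's and Tuesday morning's meals are skipped. A routine feed could undo the preparation.
3. Test three to five animals per dish without food. Score direction after 15 minutes, reverse the pattern, score after another 15 and average the following fractions. Reversal keeps a turning preference from passing as sight.
4. Tally motionless animals separately, since they reveal nothing about direction. If there are many, inspect for stray food before faulting the grafts.
5. Restore meals immediately. Feed again just before Friday's training and leave food in the arenas, because hungry tadpoles learn poorly.
6. Pilot the schedule whenever rearing conditions change, checking activity and health. Both the fast length and the recovery interval are working estimates, and warmer animals may get hungry sooner.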